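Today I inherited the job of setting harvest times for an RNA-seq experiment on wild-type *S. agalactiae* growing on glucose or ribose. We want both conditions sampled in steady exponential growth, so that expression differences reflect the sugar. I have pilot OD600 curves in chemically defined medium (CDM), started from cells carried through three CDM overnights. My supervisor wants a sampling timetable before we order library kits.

Ordinarily I would read the times off the pilot curves and copy their preculture, but that assumes adaptation leaves the genotype alone. CDM can enrich mutants of *fabT*, which encodes the repressor of fatty acid synthesis, in just one to three overnights. The pilot may therefore run faster than wild type, and copying it could put a regulatory mutant into our libraries. I need fresh curves with no CDM overnights at all.

1. I'll streak the stock on Todd Hewitt (TH) agar and give at least three colonies one overnight each in TH.
2. I'll dilute them into fresh TH, grow them to about OD600 0.4, and keep reference pellets.
3. After two washes in sugar-free CDM, I'll start glucose, ribose and no-sugar cultures at about 0.05.
4. I'll disregard the first one or two doublings, fit the straight stretch of log OD, and record lag separately. The harvest times belong inside that stretch.
5. If the slope never settles, I'll insert two or three doublings in CDM on the same day. I'll total the generations as log2(final OD/starting OD) across all CDM steps.
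6. Since selection can continue during the run, I'll amplify and sequence *fabT* from whole inocula and endpoint cultures, including the eventual RNA harvests. Double peaks or overlapping traces indicate a mixture. The mutant share is roughly its peak height divided by the combined mutant and wild-type heights, though variants each below about 15–20% can hide.
7. If growth comes late or replicates separate, I'll regrow those cells in TH and retest. Physiological adjustment should reset, while a mutation will persist.

This concern rests on thin evidence from one strain background in one low-potassium glucose recipe. I can test our system by sequencing triplicates after one and three passages in both CDM and TH. Meanwhile, the timetable will come from TH-started cultures.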